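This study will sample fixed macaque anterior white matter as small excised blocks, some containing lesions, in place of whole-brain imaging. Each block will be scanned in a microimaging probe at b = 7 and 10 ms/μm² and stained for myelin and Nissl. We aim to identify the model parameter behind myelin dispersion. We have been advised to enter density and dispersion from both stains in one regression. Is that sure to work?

Yes, for separating myelin dispersion from the other measured features. In this tissue at these b-values, the four-metric regression recovers fibre orientation dispersion. Without adjustment, myelin dispersion is assigned, with near certainty, to replacement of intra-axonal by extra-axonal signal. Cutting blocks does not remove the correlations among tissue features. The protection does not extend to unstained features or badly measured stains, so the analysis will include a check of the match.

We will register both stains to each block's MRI and calculate the four metrics voxelwise. The direction-averaged signal and anisotropy of each shell will be regressed on all four simultaneously. The myelin dispersion coefficients will then be compared with each candidate's predicted pattern. Nissl dispersion will not serve as a substitute, because it selects the compartment swap even after adjustment.

Candidate probabilities must total one, so we will overlay the coefficients on the winning prediction whatever its score. Any remaining shift in the direction-averaged signal will be treated as something besides dispersion. We will report poor matches as unexplained and name a parameter when the overlay agrees.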